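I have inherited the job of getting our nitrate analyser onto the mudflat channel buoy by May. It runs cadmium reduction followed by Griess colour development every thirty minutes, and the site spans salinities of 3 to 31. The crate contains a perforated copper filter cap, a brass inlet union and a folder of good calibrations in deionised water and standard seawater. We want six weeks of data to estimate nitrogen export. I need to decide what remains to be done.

First I must get the copper out of the intake, including the brass union. I will order a plastic cap, holder and union and some 0.45 µm polyethersulfone filters, then check that there is no copper paint near the mounting point. Otherwise I could lose half the signal or more and still see a believable tidal curve.

Why doesn't the folder settle it? Those solutions lack the thiols I expect in water draining off mud. Together with chloride, thiols seem to preserve leached copper as Cu(I), which is thought to break down the diazonium intermediate catalytically. Spiking a standard with Cu(II) would miss this too, as cadmium systems tolerate that form up to around millimolar levels. Nor can I argue from the copperised column, where the cadmium corrodes first and should leave the coating intact.

Second, I still have fouling to manage. I will pencil in weekly filter swaps, adjust once I see the growth, and look into a mechanical cleaner if needed.

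Third, the chemistry is only inferred, so any case for keeping the cap must rest on a direct check. I will fetch fresh channel water at low, middle and high tide, split each batch, and run triplicates through the capped and plastic intakes with thirty minutes of standing time. My percentage bias is 100 × (capped/plastic − 1). If it is negative beyond the spread of the triplicates, the cap stays ashore.

Fourth, I will put both intakes through the same routine using nitrate in artificial seawater with 8 mg/L glutathione. That gives me a known thiol challenge whatever the channel happens to contain that day.

Finally, on service visits I will take bottles away from the intake, timed to the analyser's draws and covering different salinities. The onboard standard skips the intake, so I need these to reveal any shortfall towards high tide. Such an error would distort flood and ebb transport unequally, and I could not rescue the export estimate with one factor.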